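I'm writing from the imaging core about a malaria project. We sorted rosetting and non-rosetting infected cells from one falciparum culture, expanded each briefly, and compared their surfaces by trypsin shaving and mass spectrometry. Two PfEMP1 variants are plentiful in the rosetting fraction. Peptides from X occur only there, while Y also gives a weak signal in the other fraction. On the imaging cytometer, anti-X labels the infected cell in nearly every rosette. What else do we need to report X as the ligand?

You need functional tests of X and Y, run side by side. Sorting collects a cell with everything on its surface, and bulk proteomics cannot say which proteins shared that cell. If X accompanies Y, it could be exclusive to your rosetting fraction and visible in every rosette without binding anything. The weak Y signal elsewhere does not disqualify Y.

Express both NTS-DBLα regions, with their adjacent CIDRs as separate comparators. Assay binding to uninfected erythrocytes, starting at 100 µg/ml for an hour on ice, and include known positive and negative domains. Raise IgG to each NTS-DBLα, apply 0.1–100 µg/ml for an hour at 37°C, and count surviving rosettes relative to irrelevant IgG.

Also image both fractions with cross-adsorbed anti-X and anti-Y in different colors. Display of two variants rests on sparse evidence, and your instrument can check it directly.

Report whichever variant combines surface labeling, binding and disruption. If X fails both functional assays, it is probably a passenger, whereas a nonblocking antibody alone leaves the question open.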